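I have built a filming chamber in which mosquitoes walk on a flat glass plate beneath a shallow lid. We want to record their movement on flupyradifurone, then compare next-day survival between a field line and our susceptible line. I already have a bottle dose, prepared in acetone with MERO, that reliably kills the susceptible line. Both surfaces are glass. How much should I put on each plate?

Find that dose afresh. Compounds requiring MERO can lose roughly 10–200-fold in potency on tiles, and using flat glass does not close the gap. Scaling by area, which suits insecticides in plain acetone, could make both lines look resistant.

Fix MERO first, starting near 2000 ppm and checking survival with the adjuvant alone. Next, expose susceptible mosquitoes in your chamber to fivefold dilutions from 500 to about 0.006 mg/m², and choose your dose from that curve. Evidence for the size of the loss is limited, so run bottles in parallel.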